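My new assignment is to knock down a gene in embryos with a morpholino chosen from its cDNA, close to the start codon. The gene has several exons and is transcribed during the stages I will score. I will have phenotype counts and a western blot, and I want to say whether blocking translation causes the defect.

Protein loss could also reflect disrupted splicing. Targets inside internal exons can cause skipping, even at the start codon. On narrow Xenopus evidence, junction-spanning targets can cause intron retention with only about 12 consecutive bases paired.

I'll map my target onto the genome, then test for both outcomes by RT-PCR at the phenotyping dose. That needs DNase-treated RNA, a reaction lacking reverse transcriptase, and control-injected siblings. If an abnormal product is enriched, I'll report a splice blocker that may also block translation.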